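Measures taken to stop a process often only turn it down, and a sensitive measurement picks up what is left.

A fluorescent reporter gene interrupted by an intron should go dark when a supposedly essential splice-site base is changed. Yet if the surrounding sequence matches consensus, many transfected cells still glow. The neighbouring bases probably sustain some splicing, which abundant plasmid makes visible.

Likewise, lights switched off at the wall can still add radio noise to weak deuterium signals in a magnetic resonance scanner, probably because their power supplies stay live. A trustworthy reference requires cutting the circuit at the breaker. The mechanisms differ, but both cases involve an unverified zero.

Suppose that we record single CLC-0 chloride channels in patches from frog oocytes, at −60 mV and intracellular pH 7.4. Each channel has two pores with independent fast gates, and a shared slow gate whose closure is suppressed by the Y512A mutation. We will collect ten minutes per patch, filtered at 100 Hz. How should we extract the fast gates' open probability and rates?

The plan trusts one small alteration to remove a whole process. Any activity that survives such a change gets credited to whatever is being studied. Here the substitution corresponds to the altered base or the wall switch, and surviving slow closures would be counted as time when both fast gates are shut. If they fill 10% of the record, a true open probability of 0.60 reads as 0.54, and the opening rate comes out about 20% low.

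Under these conditions, Y512A does inactivate roughly once per second. Some closures last under 200 ms and merge with the tail of the 10 ms fast closures, so deleting obvious gaps is insufficient. Plot the cumulative zero-current dwell distribution semilogarithmically and fit its initial straight portion for the time constant τ₀. Remove every zero-current event longer than 5τ₀, about 50 ms, including its time and both transitions. Calculate the kinetics from what remains, and prefer the much cleaner C212S background for new constructs.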